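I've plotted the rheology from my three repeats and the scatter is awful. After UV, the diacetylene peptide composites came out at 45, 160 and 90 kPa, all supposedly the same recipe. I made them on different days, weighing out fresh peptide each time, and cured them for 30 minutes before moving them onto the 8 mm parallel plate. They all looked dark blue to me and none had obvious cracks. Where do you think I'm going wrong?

My best bet is that the gels already differ before UV, because each starts from a fresh weighing. Lyophilized peptide carries variable water and counterion, static makes small masses unreliable, and residual acid shifts the pH. That can change the cured stiffness severalfold even when the uncured gels seem alike, probably because polymerization needs a particular packing. Make one stock for all repeats, weighing at least 10 mg from a vial warmed to room temperature before opening. Adjust every component to the same pH before mixing, then fix the aging time, temperature and mixing of any gelling agent.

For an acidic peptide, start at pH 7 even if the stock stays runny, since acidifying it to gel can reduce polymerization. The best pH may vary with sequence, so compare visible spectra of dilute samples irradiated at pH 5, 7 and 9.

Next I would suspect loading. Transfer can damage a gel without visible cracks, and an 8 mm plate is very sensitive to poor contact, slip and overhang. Cast flat discs about 1 mm thick, punch them to 8 mm, and use sandpaper or serrated plates with a solvent trap. Lower the plate to the same small normal force each time, perhaps 0.05 to 0.1 N, as compression changes the apparent modulus. Start at 0.1% strain and 1 Hz, and confirm on a spare disc that this is in the linear region.

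The third candidate is uneven curing. Dark blue tells you little, because the color saturates early and the surface shields the interior. Warm up the lamp, fix its distance, expose both faces equally, and check that the modulus has plateaued by 30 minutes. That long can also heat and dry a small gel, so weigh it before and after, and cut a spare open to look for a pale core.

To separate these, make six discs from one batch on one day, and measure three before UV and three after. If both sets are tight, within roughly 10 to 20%, your problem is day-to-day preparation or lamp output. If only the cured set scatters, look at the UV step. If both scatter, look at casting and loading.

Should handling remain the problem, form the gel directly on the rheometer, curing through a quartz plate if you have one that passes 254 nm, or measure the discs by indentation in their molds.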